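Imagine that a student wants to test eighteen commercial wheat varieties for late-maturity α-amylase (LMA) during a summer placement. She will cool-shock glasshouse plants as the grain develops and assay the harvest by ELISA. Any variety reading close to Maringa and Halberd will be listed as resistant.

**Why might her list mislead?**

Summer shocks can turn both standards positive, lifting her cutoff. They can also give more LMA and different rankings than winter shocks, as established at one glasshouse site.

**How can she tell whether her cutoff is affected?**

Labs' findings differ, so each run should compare shocked and unshocked tillers of both standards, Hartog, Janz and a susceptible semi-dwarf.

**What should she do if the standards rise?**

She should exclude them and try shocked Hartog and Janz as the baseline, provided these stay low and the shocked susceptible reads high.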